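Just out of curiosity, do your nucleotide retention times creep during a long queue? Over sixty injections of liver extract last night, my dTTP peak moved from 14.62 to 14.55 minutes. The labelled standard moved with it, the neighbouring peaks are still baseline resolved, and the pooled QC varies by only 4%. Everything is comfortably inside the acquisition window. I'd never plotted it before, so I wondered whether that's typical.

Yes, that's typical, and your run sounds fine. A shift of 0.07 minutes is about four seconds, or 0.5%, which is small for sixty injections of liver extract. Slight changes in temperature, mobile phase or the column surface as it sees more matrix can easily do that.

The labelled standard moving with dTTP supports the peak assignment, and baseline resolution with 4% QC variation gives you no reason to rerun anything. Go ahead and process the batch as usual. Keep the plot as a reference for this column, since it will make any later increase in drift easy to spot.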